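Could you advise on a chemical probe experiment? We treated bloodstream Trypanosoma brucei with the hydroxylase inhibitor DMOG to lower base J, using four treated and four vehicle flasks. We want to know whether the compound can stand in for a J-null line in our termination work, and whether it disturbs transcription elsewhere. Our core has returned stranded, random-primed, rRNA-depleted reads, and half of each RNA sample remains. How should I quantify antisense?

Antisense counts add together all the RNA populations that a preparation captures. Your depleted libraries will carry roughly 10–100 times the baseline antisense of poly(A) libraries, which probably explains why J-dependent peaks barely show in them. When a fraction f increases k-fold, the sum changes by 1 + f(k − 1). Quadrupling a 3% component gives only 1.09-fold, so an effective compound could look inert.

Make stranded oligo(dT)-selected libraries from all eight leftovers, adding J-null RNA as a positive control if possible. Keep your existing data for your second question, because depletion detects broad increases, like that following H4v loss, which poly(A) selection largely misses.

Count strands separately in 5 kb windows stepped by 1 kb, scale to reads per million mapped reads, and calculate treated over vehicle for each preparation. Confirm steady sense coverage, then assess termination-site peaks and whole-unit shifts separately, naming the RNA fraction each time.

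Partial J loss may give weaker peaks than the null. Attributing any peak specifically to readthrough requires nascent RNA.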